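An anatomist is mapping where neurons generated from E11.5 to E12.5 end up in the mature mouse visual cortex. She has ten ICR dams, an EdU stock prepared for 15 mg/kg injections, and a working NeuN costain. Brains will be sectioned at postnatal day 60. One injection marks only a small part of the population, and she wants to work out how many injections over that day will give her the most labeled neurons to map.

A neuron reaches her dataset only if it carries label and its owner survives. For n injections, the expected yield is Y(n) = P × S(n) × N × C(n), where P is the number of pups, S their survival to adulthood, N the target neurons per brain, and C the labeled fraction.

Reasoning from S-phase length maximizes C and silently assumes that S is constant. Yet four injections six hours apart already give about five times single-pulse labeling, and C cannot exceed one. With six injections four hours apart, S can approach zero at this stage through stillbirth and abandonment, taking Y with it. That regimen leaves S near 0.6 a day earlier, so S must be judged for each stage.

She should therefore give 15 mg/kg at noon on E11.5, 18:00, midnight and 06:00. S is poorly known for this schedule, so she should estimate it by rearing pilot litters, and reduce n if it is low. Only then should she measure C, as EdU-positive neurons over all NeuN-positive cells in the target layer, across several section levels.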